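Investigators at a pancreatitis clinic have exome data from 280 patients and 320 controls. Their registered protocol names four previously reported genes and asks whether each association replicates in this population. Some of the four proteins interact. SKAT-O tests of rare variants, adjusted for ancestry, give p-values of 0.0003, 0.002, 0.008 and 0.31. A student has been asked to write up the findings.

**1. When would rare-variant results call for a shortlist that extends beyond significance?**

That need arises when an underpowered exome-wide scan feeds a network search such as HotNet2. The search rarely recovers genes given no heat, so one heats network genes with a false discovery rate below 0.5, or the top 20 if fewer qualify. Here, the protocol fixed four genes in advance and asks about each individually. There is no long ranking to cut and no module to discover.

**2. What analysis should the student use?**

Ordinary single-gene testing with a multiplicity correction is appropriate. The Bonferroni threshold is 0.05/4 = 0.0125, so the first three associations replicate and the fourth does not. Interactions among the proteins do not alter this calculation.

**3. What belongs in the write-up?**

The student should give all four p-values, the threshold, and carrier counts in patients and controls, and should compare the direction of each effect with the original claim. The fourth gene should be described as unconfirmed in this sample, because a modest cohort can miss a real association.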